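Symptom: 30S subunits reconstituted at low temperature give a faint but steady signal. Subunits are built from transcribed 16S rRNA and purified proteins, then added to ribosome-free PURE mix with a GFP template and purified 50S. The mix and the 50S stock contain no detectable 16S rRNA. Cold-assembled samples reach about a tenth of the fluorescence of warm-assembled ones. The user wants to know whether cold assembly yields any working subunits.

A hasty verdict of "background from native ribosomes" would throw away real activity here.

That verdict deserves consideration when new subunits share a reaction with native 30S. The reporter then needs an orthogonal Shine–Dalgarno (SD) sequence that native ribosomes ignore, although the new subunits may read other messages. Experience with published pairs is mixed, with leak ranging from undetectable to about 10% of normal expression, so each lab should test its pair against its own native ribosomes. If it leaks, complementing both the standard strong SD and the anti-SD can bring it down to background.

In this case, the mix is ribosome-free and neither it nor the 50S stock has detectable 16S. The only small subunits available are the reconstituted ones. Keep the present reporter and proceed as usual.

1. Prepare cold and warm assemblies in replicate from the same RNA and protein stocks, so that only temperature differs.
2. Carry a blank without 16S through the same procedure. It measures background and would also expose contamination introduced during handling.
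3. Add equal amounts of each assembly, based on input RNA, to identical translation mixtures. Add a matching volume of the blank.
4. Read fluorescence for four hours at 37 °C.
5. Subtract the blank and fit slopes over an interval in which both curves are linear.
6. Calculate relative activity as the cold slope divided by the warm slope.

If the cold samples reproducibly exceed the blank, report that they yield working subunits, with no further deduction for native translation. Some assembly may finish during the warm readout, so describe the result as activity recovered after cold assembly.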